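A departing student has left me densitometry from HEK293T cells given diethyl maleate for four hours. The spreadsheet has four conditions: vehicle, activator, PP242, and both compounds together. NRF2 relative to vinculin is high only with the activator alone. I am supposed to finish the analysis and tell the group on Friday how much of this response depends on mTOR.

These numbers arise from everything PP242 does in a cell, including whatever it inhibits besides mTOR. It can prevent NRF2 induction in HEK293T when other ways of shutting down mTORC1 cannot, despite NRF2's short half-life. Reports conflict, so I need our own comparison. I will repeat the experiment with added Torin1, rapamycin and starvation arms, matching Torin1 to PP242 by phospho-4E-BP1 and phospho-S6K. Then I will subtract each arm's unstimulated signal and test its induction against vehicle's. A loss unique to PP242 is probably off-target. Friday's slide can claim only PP242 sensitivity.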